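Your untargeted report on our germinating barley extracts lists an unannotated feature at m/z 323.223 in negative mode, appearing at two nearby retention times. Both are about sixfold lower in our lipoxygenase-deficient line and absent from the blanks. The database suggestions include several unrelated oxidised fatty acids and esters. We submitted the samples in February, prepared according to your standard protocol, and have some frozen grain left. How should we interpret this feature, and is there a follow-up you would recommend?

I would treat this as a pair of lipoxygenase-dependent unknowns, probably methanol adducts of a real oxylipin. The mass fits deprotonated C19H32O4 (calculated m/z 323.2228). Barley oxylipins mostly have 18 carbons, so the extra carbon needs explaining before you accept any database name.

There are three main possibilities:

- Methanol may have esterified an oxylipin or added to a reactive one. If the extracts sat in methanol, my first suspicion is the 15,16-epoxytriene from α-linolenic acid. It can apparently survive extraction, and methanol slowly opens it to two 9-methoxy-16-hydroxyoctadecatrienoic acid diastereomers with this formula. Clean blanks do not exclude this because they lack the precursor.
- The ion may be a mobile phase adduct. Linolenic acid plus formate has exactly this formula, although that explains the genotype difference less readily. Look for a co-eluting ion at m/z 277.217 and compare retention with a standard.
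- It may be a native metabolite or a source fragment of a larger oxidised lipid. A heavier ion with the same elution profile would suggest the latter.

Start with the storage records and existing data, which costs no grain. The epoxide route predicts roughly equal peaks, triene absorption near 270 nm and accompanying diols at m/z 309.207. Check those co-eluting ions too, and whether the usual linoleate products at m/z 295.228, 311.223 and 329.233 also fall in the deficient line. Then request MS/MS on each peak separately, at roughly 10, 20 and 40 eV, using leftover extract if available. Loss of 32.026 would support a methyl ester or methoxy group.

The most informative new experiment is a solvent comparison. Grind three biological replicates per line under liquid nitrogen, and extract 50 mg portions in cold, acid-free methanol, deuterated methanol and acetonitrile, each with the same low water content and internal standard. Run them promptly alongside any February extract, and again after storage matching the original wait, since the reaction may be slow. A shift of 3.019 with deuterated methanol, together with absence in acetonitrile, shows that the carbon came from the solvent. In that case, report the pair as artifacts of a lipoxygenase-dependent precursor.

If the peaks persist without methanol and are neither adducts nor fragments, they merit identification against standards or by isolation and NMR, so keep half the grain at −80 °C.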